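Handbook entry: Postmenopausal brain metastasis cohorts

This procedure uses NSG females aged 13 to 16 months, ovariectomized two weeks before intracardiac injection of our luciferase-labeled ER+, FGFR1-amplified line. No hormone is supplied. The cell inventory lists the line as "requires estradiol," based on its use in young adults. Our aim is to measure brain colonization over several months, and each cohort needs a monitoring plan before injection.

1. Assume most or all mice will develop extracranial metastases. The inventory label describes young hosts, whereas aged ones can sustain brain and body tumors without ovaries or added estradiol.
2. Quantify head and body separately each week, because either can progress first.
3. Set humane endpoints for systemic burden beforehand, since it may remove animals before the brain readout.
4. Examine organs at necropsy, because total signal cannot identify the affected sites.
5. Pilot each line at this age before scaling up, as few lines have been characterized in old mice.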